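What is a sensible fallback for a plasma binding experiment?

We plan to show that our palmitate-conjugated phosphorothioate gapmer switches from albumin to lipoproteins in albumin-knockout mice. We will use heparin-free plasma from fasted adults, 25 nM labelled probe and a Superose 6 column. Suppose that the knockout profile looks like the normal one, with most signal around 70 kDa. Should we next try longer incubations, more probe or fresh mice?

Best answer. I would start with none of those. Your test treats an unchanged size as an unchanged partner, but molecules of matching bulk are interchangeable to a sizing column. When antibody fragments are purified from bovine plasma, for example, contaminating light chains can pass for product by eluting with it.

Your equivalent would be a second carrier mistaken for albumin, leading you to discard a valid result as a failed knockout.

That profile is actually the one to expect, albeit on thin evidence. Without albumin, this sort of conjugate remains at 60–80 kDa, possibly held by histidine-rich glycoprotein, which needs no palmitate to bind tightly.

Run the unconjugated gapmer next. Measure both forms against histidine-rich glycoprotein, transferrin, albumin and lipoproteins, and order the carriers by concentration divided by Kd. Use knockout concentrations, since most other plasma proteins roughly double. Finally, deplete your best candidate and see whether adding it back restores the peak.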